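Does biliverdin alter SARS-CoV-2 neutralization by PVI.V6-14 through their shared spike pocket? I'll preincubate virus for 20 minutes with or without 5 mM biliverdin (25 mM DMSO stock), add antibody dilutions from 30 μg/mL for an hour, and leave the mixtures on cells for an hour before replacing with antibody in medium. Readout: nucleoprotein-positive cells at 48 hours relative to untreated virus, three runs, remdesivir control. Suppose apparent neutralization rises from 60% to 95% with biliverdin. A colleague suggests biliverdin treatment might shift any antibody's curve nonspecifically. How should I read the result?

Reaching 5 mM from a 25 mM stock puts the virus in 20% DMSO for 20 minutes. If the antibody is added in an equal volume, the cells then spend an hour in about 10%. That is far above the usual 0.5% or less, and could damage both the viral envelope and the cells. Because everything is normalised to untreated virus, any such loss is counted as neutralization.

Going from 60% to 95% means residual infection falls from 40% to 5%. An eightfold loss from the treatment alone would explain that with no change in antibody activity. The direction is also suspicious, since competition for a shared pocket should hinder antibody binding and reduce neutralization.

So my colleague is right, and this result cannot be assigned to the pocket. The solvent is the leading suspect, although millimolar biliverdin could also aggregate or be toxic. Three runs would repeat the same bias, and remdesivir only shows that the assay detects inhibition.

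I should repeat with roughly 1 to 100 μM biliverdin, which needs at most 0.4% DMSO, and match the solvent in every well. Each curve should be normalised to its own antibody-free control, with cell counts or viability checked alongside. A receptor-binding-domain antibody will test whether any shift is general. Weaker neutralization by PVI.V6-14 alone would support competition at the pocket, which a spike-binding assay could then confirm.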